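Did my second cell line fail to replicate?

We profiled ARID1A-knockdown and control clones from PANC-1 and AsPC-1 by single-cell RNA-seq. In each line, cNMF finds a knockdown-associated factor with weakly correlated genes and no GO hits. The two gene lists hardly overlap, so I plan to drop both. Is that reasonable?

Best answer: Keep them for now. Both could reflect cells becoming different from one another, which can recur through different genes. Within each line, measure similarity among high-usage cells and correlate each clone's median usage with its spread in principal component space. Compare both statistics with factors refitted after shuffling each gene across cells. Lower similarity and stronger tracking of spread suggest a variability axis, provided they survive depth matching and hold among knockdown clones. Seek support from single-cell ATAC entropy too. Judge replication by these properties, which need not appear in every line.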